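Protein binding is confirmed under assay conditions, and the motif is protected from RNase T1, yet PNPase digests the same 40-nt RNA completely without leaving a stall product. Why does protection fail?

Most likely PNPase loads on the RNA downstream of your motif and displaces the protein. T1 protection only requires the site to be occupied most of the time. PNPase is processive, so once engaged on even a short tail, it can advance as soon as the contacts loosen.

Some proteins do stall it on tailed RNA, so check by comparing your 40-mer with an RNA ending 0–1 nt after the site, with a 3′ hydroxyl. Score full-length survival, which may be partial, against a protein-only lane. BSA and nonbinding RNA controls should show no protection.

To catch a brief stall on the 40-mer, use tenfold and hundredfold less PNPase, saturating protein and samples from 15 seconds to 20 minutes at about 25°C, alongside naked RNA. Lowering phosphate also slows the enzyme. A transient, protein-dependent band means a real pause that your endpoint missed. A chase with excess unlabelled RNA in your binding assay will show whether the complex lasts seconds or minutes.

The next possibility is that a stall product forms but goes unseen. PNPase removes a 3′ label first, and short fragments stain and precipitate poorly. Use a 5′ label and load the quenched reaction directly on a 20% urea gel.

Less likely, a contaminating nuclease in the PNPase is bypassing the protein. Degradation should largely stop in phosphate-free buffer, so change preparations if it continues.

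If there is still no pause and you need a boundary, try yeast Dis3 on tailed RNA. You could also try a longer RNA with native flanks, which may supply missing contacts, or the exonuclease the transcript meets in vivo, if different. Failure there too suggests that the protein needs a partner or simply does not block exonucleases.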